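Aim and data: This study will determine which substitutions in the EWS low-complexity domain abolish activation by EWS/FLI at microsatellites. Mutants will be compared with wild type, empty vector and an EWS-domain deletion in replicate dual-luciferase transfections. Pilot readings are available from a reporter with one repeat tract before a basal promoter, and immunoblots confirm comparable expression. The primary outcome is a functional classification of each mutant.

Classification rule: Every mutant will be assayed on both the isolated repeat and about 1.6 kb of native NR0B1 promoter containing the same allele. Isolated repeats can make partly functional mutants appear dead, even when their native-promoter activity equals wild type's. Reporters will be scored separately. Only mutants within the deletion control's replicate range on both will be called inactive in these assays, and those working on just one will be called context-dependent. Because supporting evidence is sparse and native reporters can overstate function, endogenous rescue across many targets will check each class.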